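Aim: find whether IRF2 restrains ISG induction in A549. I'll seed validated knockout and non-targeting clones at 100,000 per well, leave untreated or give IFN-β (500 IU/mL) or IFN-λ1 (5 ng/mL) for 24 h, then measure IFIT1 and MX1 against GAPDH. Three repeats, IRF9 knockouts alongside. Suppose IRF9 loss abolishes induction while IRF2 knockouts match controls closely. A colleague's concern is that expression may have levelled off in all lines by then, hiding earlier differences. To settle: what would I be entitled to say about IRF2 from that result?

Let's ask what a late ISG measurement relies on. It works best for factors that set sustained output, in cells that still respond and have room to respond more. A549 cells respond to both interferons, and the IRF9 knockouts confirm that we are measuring the canonical pathway, although they don't demonstrate headroom.

Could levelling off hide a brake? A plateau in mRNA reflects synthesis balanced against decay, so removing a sustained repressor should usually raise it. To hide that, both promoters would have to be at their ceilings under both treatments. IFN-β at 500 IU/mL may be near saturation, but IFN-λ1 at this dose is usually a weaker stimulus. If it gives lower expression in our controls, we have shown headroom. Untreated wells also reveal basal derepression, provided we compare GAPDH-normalised levels as well as fold changes.

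A purely transient early effect could still have faded, so our colleague identifies a limit on scope, without undermining the measurement.

We can say that IRF2 loss does not appreciably change IRF9-dependent IFIT1 and MX1 induction at 24 hours with these doses in A549, which argues against a major sustained brake on these genes. Extending that to onset kinetics would require samples at roughly 2 to 8 hours.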